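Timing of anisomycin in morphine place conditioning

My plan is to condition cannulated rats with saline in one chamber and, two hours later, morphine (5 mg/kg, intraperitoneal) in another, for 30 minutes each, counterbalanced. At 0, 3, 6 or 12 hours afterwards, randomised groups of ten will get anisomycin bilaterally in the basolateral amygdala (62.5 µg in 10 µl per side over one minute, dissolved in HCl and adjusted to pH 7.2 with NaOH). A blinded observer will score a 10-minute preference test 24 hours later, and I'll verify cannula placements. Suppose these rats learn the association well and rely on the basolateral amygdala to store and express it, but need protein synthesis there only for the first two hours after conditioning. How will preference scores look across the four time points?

If anisomycin acted only as a local, temporary inhibitor of translation, the stated biology would give little preference after infusion at 0 hours and normal preference at 3, 6 and 12 hours. That prediction requires the amygdala to remain functional after the infusion, because it is also needed to store and express the memory.

The dose of 62.5 µg is conventional, and neutralisation deals with the acid, but the volume is a serious problem. A usual amygdala infusion is about 0.5 µl per side, and the rat basolateral complex occupies roughly 1 to 2 cubic millimetres. Ten microlitres is twenty times the usual volume and several times that of the structure itself. Delivered in one minute, it cannot disperse gently. It will distend and tear tissue, run back along the cannula, and carry drug into the central amygdala, neighbouring cortex and possibly the ventricle. Reflux would relieve some pressure, but most of the fluid would have to escape harmlessly on both sides to spare the target, which is unlikely.

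This injury does not depend on the consolidation window. A rat infused at 12 hours may have formed the memory perfectly, yet reach the test with bilateral damage to the structure needed to express it. Correct cannula placement would not exclude this, although histology may show cavitation. Without vehicle groups, the behavioural loss could not be separated from an effect of protein synthesis inhibition.

The likeliest result is therefore weak or absent preference at all four time points, with variable scores and no clear recovery from 3 hours onwards. This could be misread as a requirement for protein synthesis lasting at least 12 hours. The same dose should be given in about 0.5 µl per side over two minutes or more, with the injector left briefly in place and matched vehicle groups at each time. The expected pattern would then be impairment at 0 hours only.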